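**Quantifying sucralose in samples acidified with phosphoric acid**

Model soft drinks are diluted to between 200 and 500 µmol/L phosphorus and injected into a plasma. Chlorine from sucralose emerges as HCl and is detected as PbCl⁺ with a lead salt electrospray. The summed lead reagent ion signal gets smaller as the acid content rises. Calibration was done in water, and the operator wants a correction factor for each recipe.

**Fix:** Measure the same sucralose concentration in water and at each recipe's acid level. The blank-subtracted PbCl⁺ response in acid divided by that in water is S, and your correction factor is 1/S. At the highest acid level, expect a factor near 1.1.

**Why the reagent signal misleads:** A factor taken from the reagent ions would be nearer 1.4, because their percentage loss is around three times that of chlorine. Phosphoric acid replaces them with PbH₂PO₄⁺, which is missing from your sum but probably still makes PbCl⁺ from HCl. That reaction has not been demonstrated directly.

**If you use another metal:** Look up its aqueous formation constants, which help predict selectivity in the gas phase. Seek a first chloride log K above 1 and above the nitrate value, check nitrite too, and avoid strongly hydrolyzing metals. Unselective barium can suffer much heavier suppression.

**Before reporting:** Spike actual drinks and confirm that the corrected recovery is close to 100%. These rough factors come from simple solutions and may not hold in complex beverages or at higher phosphorus levels.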